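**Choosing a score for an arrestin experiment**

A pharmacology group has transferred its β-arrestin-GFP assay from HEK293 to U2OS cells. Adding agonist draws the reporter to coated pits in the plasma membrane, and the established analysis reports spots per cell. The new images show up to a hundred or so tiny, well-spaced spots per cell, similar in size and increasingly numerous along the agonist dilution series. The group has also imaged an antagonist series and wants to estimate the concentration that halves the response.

Start with how recruitment becomes an image. If a cell has N spots of average area a and average fluorescence b above the cytoplasm, its recruited signal is approximately

R = N × a × b.

Comparing treated cells with stimulated controls, marked 0, gives

R/R₀ = (N/N₀) × (a/a₀) × (b/b₀).

Counts therefore follow recruitment when the change falls mainly on N. They fail when a cell gathers its reporter into one or two large structures. Then N/N₀ stays near one during partial inhibition while a and b fall, and total area and spot-to-cytoplasm intensity become the appropriate measures.

Here the spots are numerous, resolved and similar in size, and their number climbs with agonist. N is thus a graded measure of the response, and the established analysis stands.

Average the counts by well, and calculate for each antagonist concentration

fractional response = (N − Nᵤ)/(N₀ − Nᵤ),

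where Nᵤ is the unstimulated count. Fit this against log concentration, read off where it reaches 0.5, and repeat on independent plates to estimate the uncertainty.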